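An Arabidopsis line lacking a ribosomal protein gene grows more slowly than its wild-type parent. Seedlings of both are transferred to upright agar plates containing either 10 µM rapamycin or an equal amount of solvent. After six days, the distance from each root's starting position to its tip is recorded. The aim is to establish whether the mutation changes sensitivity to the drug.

A root's total extension is the sum of its daily extensions. Let g(d) be a line's growth on solvent on day d, and R(d) the fraction retained under treatment. Treated growth that day is R(d)g(d), which gives:

Endpoint ratio = Σ R(d)g(d) / Σ g(d).

The endpoint is thus an average of R, weighted by control growth. If R is constant, nothing is lost. However, on rapamycin plates R can return to 1 within two days, perhaps because the compound leaves solution. Suppose R were 0.4 for two days and 1 for four, with constant g. The endpoint would be 0.8, turning 60% inhibition into 20%. Roots that accelerate with age dilute it further.

To recover R, we need the individual terms. Mark the tips at transfer and once every day, then compute:

R(d) = mean treated increment / mean solvent increment.

Using the same line and day cancels both the mutant's slowness and the effect of age. Plot R, since fading has little documentation and may vary with conditions. If it rebounds, compare both lines over identical days preceding the rebound. If it stays level, totals suffice.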